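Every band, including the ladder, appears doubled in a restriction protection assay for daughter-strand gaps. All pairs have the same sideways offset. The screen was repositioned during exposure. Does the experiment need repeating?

No, the experiment almost certainly doesn't need repeating, only the exposure. Moving the screen recorded the same gel in two positions, which explains why every band, including the ladder, has an identical sideways twin. Gaps or partial digestion would change how far fragments ran within a lane and would leave the ladder alone.

Erase the screen fully on the light box, put the wrapped gel back in the cassette, tape it down, and lay the screen on once. Leave it closed until you scan. Use your original total exposure time, adding about 5% for each day that has passed if the label is phosphorus-32, or doubling it after two weeks. If you want an early look, scan a short exposure, erase, and start a fresh one.

Quantify from the new scan, since overlap between the two images could distort the ratio of protected to cut DNA, particularly for faint bands. If the gel has been thrown away, the existing image may still serve. Where the copies are cleanly separated from each other and from neighbouring lanes, measure the same copy throughout and calculate the protected fraction within each lane. You would only need to rerun leftover sample, or repeat the reactions, if the gel is gone or too faint and the bands you need overlap.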